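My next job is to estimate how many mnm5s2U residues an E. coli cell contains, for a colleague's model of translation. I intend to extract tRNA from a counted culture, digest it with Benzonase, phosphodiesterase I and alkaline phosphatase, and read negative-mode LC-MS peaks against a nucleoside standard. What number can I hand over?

My per-cell figure will inherit whatever the calibration misses. This digest leaves a few percent of mnm5s2U as dinucleotide and an unknown share as a product 154 Da heavier than the nucleoside, likely formed during digestion. The standard counts neither, and finding little dinucleotide would not establish complete recovery. I will therefore monitor m/z 302.082 for the free form, 608.107 for the dinucleotide and 456.1 for the heavier product. Until those two prove negligible or are accounted for, my colleague gets "at least this many residues per cell", with no fixed correction.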